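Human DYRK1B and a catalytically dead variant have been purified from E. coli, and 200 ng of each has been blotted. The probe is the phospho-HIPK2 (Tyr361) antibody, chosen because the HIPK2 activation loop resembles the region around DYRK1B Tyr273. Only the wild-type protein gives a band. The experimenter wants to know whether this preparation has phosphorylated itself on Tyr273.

Write the background-corrected signal per unit protein as S = ap + B, where p is Tyr273 occupancy, a is the antibody's response there, and B comes from other phosphotyrosines. Abolishing catalysis zeroes both p and B, so the comparison establishes only tyrosine autophosphorylation. Resemblance cannot guarantee B = 0, and this antibody does bind bacterial DYRK1A-Y321F.

Therefore blot Y273F, which forces p = 0 and leaves S = B′. A positive B′ disproves specificity. Zero supports it only if Y273F still autophosphorylates elsewhere. Because mutation can alter activity, B′ need not equal B, so subtraction cannot recover occupancy.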